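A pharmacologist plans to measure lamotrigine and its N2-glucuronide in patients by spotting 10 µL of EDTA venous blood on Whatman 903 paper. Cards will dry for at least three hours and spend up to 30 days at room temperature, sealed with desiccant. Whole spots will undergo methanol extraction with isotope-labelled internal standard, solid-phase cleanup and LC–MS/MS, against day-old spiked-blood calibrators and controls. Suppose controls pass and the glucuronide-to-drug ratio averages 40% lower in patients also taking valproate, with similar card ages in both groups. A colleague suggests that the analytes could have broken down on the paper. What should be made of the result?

The colleague's suggestion deserves a calculation, because day-old controls say nothing about a month of storage. Loss of glucuronide would lower the ratio, and hydrolysis back to lamotrigine would lower it further. However, lamotrigine is a robust molecule, and its N2-glucuronide is not one of the reactive acyl glucuronides known for ready breakdown. Drying and sealing with desiccant also suppress both chemical and enzymatic hydrolysis, so losses should be modest.

More importantly, breakdown would have to differ between the groups. With similar card ages and storage, a given fractional loss multiplies both groups' ratios by about the same factor. Even if every card lost 20% of its glucuronide, the relative difference would remain about 40%. To create the result from nothing, cards from valproate users would need to lose up to 40% more of their glucuronide than the others, and there is no plausible reason for valproate in a dry spot to cause that.

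Haematocrit is another possible concern, since it affects spreading and the share of blood available to a metabolite that stays mainly in plasma. Extracting the whole of a measured spot removes the spreading bias, and any ordinary haematocrit difference between these groups would be far too small to move the ratio by 40%. Meanwhile, valproate is well established to inhibit lamotrigine glucuronidation, which predicts a change in this direction and of roughly this size.

The result should be read as a real reduction in the glucuronide-to-drug ratio, most likely reflecting inhibition of glucuronidation by valproate. Breakdown on the paper is not a credible explanation for the difference. Reassaying spiked cards after 30 days would document stability for reporting absolute concentrations, but the comparison between groups stands.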